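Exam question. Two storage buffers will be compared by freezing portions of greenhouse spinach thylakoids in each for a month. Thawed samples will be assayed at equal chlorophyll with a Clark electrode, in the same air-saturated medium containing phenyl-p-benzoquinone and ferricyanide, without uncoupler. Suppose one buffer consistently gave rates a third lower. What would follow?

Model answer. No uncoupler is needed, because freeze-thawed membranes leak protons.

The electrode measures net change, so a lower rate could in principle reflect greater consumption. For that to matter, the sample must have a substantial oxygen-consuming reaction under assay conditions. Pine thylakoids do, and in air their light-driven uptake can shorten or reverse the rise despite these acceptors.

These membranes come from spinach, however, where removing oxygen makes little difference to this assay. The conventional interpretation therefore holds, and the poorer buffer preserves about a third less photosystem II activity per unit chlorophyll. Keep the air-saturated medium, calculate drift-corrected initial slopes, report their variation across independent preparations, and choose the buffer giving the higher rate.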